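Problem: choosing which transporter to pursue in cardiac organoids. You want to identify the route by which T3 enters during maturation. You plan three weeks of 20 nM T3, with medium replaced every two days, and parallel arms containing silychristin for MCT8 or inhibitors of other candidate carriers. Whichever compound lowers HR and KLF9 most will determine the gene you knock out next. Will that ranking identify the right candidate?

Risk: the ranking could discard a transporter that matters. In brain organoids on this kind of regimen, silychristin lifts T3-responsive transcripts above T3 alone even while it reduces hormone removal from the medium. Cardiac tissue may or may not follow suit, so establish that in your own cultures.

Action: run T3 with and without each inhibitor at your intended doses and feeding interval, within one cell line, and include organoid-free wells. Collect medium 48 hours after the last full change and quantify T3 by ELISA or LC-MS/MS. Calculate fractional loss as 1 − (T3 with organoids/T3 without organoids). Measure viability, HR and KLF9 in those same cultures, and exclude toxic treatments, which also reduce consumption.

Blocked breakdown reduces T3 loss too. Add an iopanoic acid reference and measure 3,3′-T2/(3,3′-T2 + 3′-T1) in the medium by LC-MS/MS. If the reference raises this fraction, an inhibitor that leaves it unchanged can tentatively be assigned to transport.

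Decision: wherever healthy cultures remove less T3 without signs of blocked breakdown, keep that inhibitor's target on the knockout shortlist, even if expression holds steady or climbs.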